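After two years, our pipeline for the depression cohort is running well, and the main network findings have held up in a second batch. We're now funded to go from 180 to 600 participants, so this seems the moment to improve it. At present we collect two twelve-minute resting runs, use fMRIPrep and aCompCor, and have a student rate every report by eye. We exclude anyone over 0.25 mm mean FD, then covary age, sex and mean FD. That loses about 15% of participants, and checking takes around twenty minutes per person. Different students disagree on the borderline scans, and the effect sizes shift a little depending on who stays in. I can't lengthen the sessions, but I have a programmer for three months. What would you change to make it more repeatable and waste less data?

I'd replace the mean FD cutoff with a rule based on how much clean data each person has, and review only flagged scans by eye. With 24 minutes each, many of your excluded participants probably have enough. Keep fMRIPrep and aCompCor, since they're working.

1. Freeze the current pipeline as your reference, and pin software versions in containers for all 600.

2. Censor frames above about 0.2 to 0.3 mm FD or with DVARS spikes, and require around ten clean minutes across both runs. XCP-D handles most of this from fMRIPrep outputs, including coordinating censoring with filtering and regression. With a short TR, filter respiration out of the motion estimates first, or you'll discard good frames.

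3. Automate pass, review and fail categories using retained minutes, temporal SNR, coverage and registration overlap, with MRIQC supplying extra metrics. Calibrate against consensus ratings of your existing 180, paying particular attention to orbitofrontal and subgenual dropout.

4. Send borderline scans to two raters blind to diagnosis, with a one-page rubric, example images and a named tiebreaker. Audit a random 10% of passes to catch what the metrics miss.

5. Choose settings by participant retention, between-run reliability and residual correlations between motion and connectivity, without looking at the depression effect. Compare with and without global signal regression here, then preregister the choice.

6. As you'll retain more high movers, look beyond mean FD, which can't distinguish steady jitter from rare jerks. Compute each FD trace's size, spread, skewness, frequency balance and persistence (Hurst index), average across runs, standardise and take principal components. Try about five as covariates in place of mean FD, adding more if the features still predict residual connectivity. Check whether they track depression, since adjustment can also remove real effects.

7. Keep age and sex as covariates, and automatically rerun the main result with mean FD alone and under stricter, looser and original exclusions. Small shifts are normal, and reporting the range answers the concern. Compare symptom severity in included and excluded people too.

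I'd give the programmer a month for processing, a month for the QC tools, and a month for validation and handover. If censoring rescues few people, try ICA-based cleanup such as FIX, which preserves frames but may need training on your data.

For the new participants, check motion after the first run, so you can repad and remind them before the second.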